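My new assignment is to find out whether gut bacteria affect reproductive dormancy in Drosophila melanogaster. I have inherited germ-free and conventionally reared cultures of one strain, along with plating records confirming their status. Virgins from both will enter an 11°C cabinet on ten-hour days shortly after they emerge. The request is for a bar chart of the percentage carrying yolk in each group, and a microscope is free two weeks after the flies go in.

Two weeks would probably catch these flies before their deepest arrest. Around half of ordinary females have yolk by then. It becomes rarest at about three weeks and reappears in around half by weeks 6–9, even though the cabinet stays cold. Simply postponing to a late date would miss the window from the other side. Germ-free rearing might also shift the schedule, which two bars could disguise as a change in depth.

I will therefore draw two curves, sampling at weeks 0, 1, 2, 3, 4, 6 and 9. Each point needs four independent vials of about ten females. Any chamber at stage 8 or beyond makes a female positive, and I will also log the furthest stage and any degeneration. My standard error is sqrt(p(1−p)/n) for a fraction p of n females, before vial effects.

Then I can compare how low each group falls, when it gets there, and how soon it rebounds. The three-week estimate has only one laboratory behind it, so my conventional flies must establish where our strain's minimum lies.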